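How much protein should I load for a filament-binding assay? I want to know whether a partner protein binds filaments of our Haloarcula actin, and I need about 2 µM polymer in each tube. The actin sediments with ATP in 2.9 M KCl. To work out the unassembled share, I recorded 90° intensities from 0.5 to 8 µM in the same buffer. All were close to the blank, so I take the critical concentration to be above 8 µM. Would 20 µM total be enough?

Don't choose a loading from those readings. Polymer is roughly total actin minus the critical concentration (Cc), but your flat series does not put a lower limit on Cc. A haloarchaeal actin can assemble well enough to sediment and still give no detectable scattering until a crowding agent is added. If your Cc is around 1 µM, loading 20 µM would give nearly ten times the polymer you want.

Measure it again this way.

1. Verify the stock concentration, using BCA if the protein lacks tryptophan.
2. Exchange it into nucleotide-free 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES (pH 7), 0.2 mM EGTA and 0.5 mM TCEP.
3. Most importantly, try 8 µM actin plus 3 mM MgATP both with and without 17.6% PEG 8000. Run ADP and no-protein tubes alongside. Tune the PEG until ATP stands clearly above background and ADP does not. PEG can bring KCl out of solution, so look for crystals and keep track of the final salt.
4. Hold a dilution series, extending well below 1 µM, at 37 °C for three hours. Read at 90° and 315 nm, and revisit a few tubes to see that they have leveled off.
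5. Subtract PEG blanks and fit I = b + m·max(0, C − Cc), where C is total actin, b is baseline and m is slope. You need several points below the bend.
6. Incubate a PEG-free series with 2.5 mM MgATP for the same time and temperature. Spin at about 436,000 × g for 30 minutes, and take the x-intercept of pelleted against total actin.

The two apparent values may be close, but crowding can shift Cc, and this recipe has support from only one protein. For a binding assay without PEG, start at the pelleting Cc plus 2 µM and confirm the amount in the pellet, since some actin may be inactive.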